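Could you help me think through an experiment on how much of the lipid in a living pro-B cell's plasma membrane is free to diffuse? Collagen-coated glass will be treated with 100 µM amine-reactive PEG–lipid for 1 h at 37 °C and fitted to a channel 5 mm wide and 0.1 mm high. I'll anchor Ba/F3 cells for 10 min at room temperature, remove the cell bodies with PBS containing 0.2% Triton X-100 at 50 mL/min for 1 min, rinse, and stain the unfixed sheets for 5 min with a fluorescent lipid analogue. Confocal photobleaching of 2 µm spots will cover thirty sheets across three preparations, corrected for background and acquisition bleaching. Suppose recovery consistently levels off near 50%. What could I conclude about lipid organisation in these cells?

Let's imagine we report that half the lipid is immobile and turn out to be wrong, despite thirty consistent sheets. Our corrections deal with the optics, but they can't see anything that happened to every sheet before staining. That takes us back to removing the cell bodies.

Could shear be responsible? Tearing loses cytosol and disturbs the cortex, so it may change diffusion rates. To produce this plateau, though, it would have to trap or disconnect half the probe. A continuous bilayer on a hydrated PEG support should stay fluid away from its torn edges, so shear alone is an unlikely explanation.

The buffer matters much more. Triton X-100 at 0.2% is over ten times its critical micelle concentration, and we're passing 50 mL of it over a tiny amount of membrane, continuously carrying dissolved lipid away. We should expect extensive extraction within that minute, especially of fluid phospholipids, leaving protein, cytoskeleton and detergent-resistant patches rich in cholesterol and sphingolipid. Rinsing can't restore what has gone. A lipid analogue will still stain those remnants, so they may look like sheets, but bleached patches cut off from their neighbours can't recover. That could readily give a reproducible 50% plateau.

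A limited reservoir of unbleached dye also lowers recovery, but a 2 µm spot covers only about 4% of an intact 10 µm sheet, far too little to explain this.

So we could conclude only that about half the probe in a detergent-extracted residue fails to exchange during the recording. That doesn't establish an immobile lipid fraction or rafts in living Ba/F3 cells. We should shear with detergent-free PBS, check that staining is continuous, and compare with the same probe in intact cells at the same temperature. We'd expect much fuller recovery in both.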